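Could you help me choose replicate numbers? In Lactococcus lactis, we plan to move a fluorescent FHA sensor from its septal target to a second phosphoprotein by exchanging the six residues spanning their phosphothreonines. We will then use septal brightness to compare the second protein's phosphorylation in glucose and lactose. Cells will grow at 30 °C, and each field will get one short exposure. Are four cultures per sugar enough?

Bleaching is the usual concern in brightness comparisons, but a single short exposure per field makes it minor.

I'm more concerned that your measurement gets its identity from a small transplanted recognition sequence. A preference shown by fragments need not decide between whole molecules, which can touch elsewhere and can be present in very unequal amounts.

Here the original target keeps its threonine and nearly all its surface. In a streptococcal system, such an exchange leaves weakened recruitment to the old target and none detectable to the new one. For Lactococcus this is only a suspicion, but if it holds, more cultures would just give you a more precise measurement of the wrong protein.

The local motif alone can't be trusted to assign an FHA sensor's target, so settle that before counting replicates. Confirm that both chimeras are phosphorylated, then change each threonine separately to alanine. A real switch should give signal that needs the kinase and the recipient's threonine, and survives loss of the original site.

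If the sensor stays put, model it against both whole phosphoproteins and seek contacts unique to the old target. Mutate these in the substrate, the sensor and both, checking phosphorylation, sensor abundance and aggregation. Also try FHA domains with different peptide preferences. If all follow the old target, suspect that it supplies most of the accessible phosphothreonine. Estimate culture-to-culture variance only once you have a validated reporter.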